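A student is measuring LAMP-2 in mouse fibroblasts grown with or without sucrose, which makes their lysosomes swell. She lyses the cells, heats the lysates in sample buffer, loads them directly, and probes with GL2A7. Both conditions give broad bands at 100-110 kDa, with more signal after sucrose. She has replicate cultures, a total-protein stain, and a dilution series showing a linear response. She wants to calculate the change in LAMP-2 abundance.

A western signal reflects both how much protein is present and how well the antibody recognizes it. Within the linear range, write S = k × r × A × L. Here S is background-subtracted signal, k covers transfer and detection, r is recognition, A is abundance per unit of total protein, and L is the amount loaded.

For two lanes on one evenly transferred membrane, k cancels:

A₂/A₁ = [(S₂/L₂)/(S₁/L₁)] × (r₁/r₂).

Ordinary densitometry therefore requires comparable recognition. PNGase F digestion can push r to nearly zero for GL2A7, leaving a blank where the LAMP-2 core should be. Laboratories differ on this, so anyone digesting samples should check with a mock and an antibody validated on the product.

These lysates went straight onto the gel without a glycosidase. GL2A7 is useful on such material, even with incompletely processed glycans, so she can take r₁/r₂ as 1.

She should integrate each entire broad band, subtract background, and divide by the lane's total-protein signal. Dividing the sucrose value by the control value gives the fold change, which she can summarize across replicates.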